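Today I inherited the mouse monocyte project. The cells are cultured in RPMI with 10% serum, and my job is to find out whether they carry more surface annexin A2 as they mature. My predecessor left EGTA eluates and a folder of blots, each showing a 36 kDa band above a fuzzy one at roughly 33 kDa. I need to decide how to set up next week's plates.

My instinct is to call the fuzzy band a plasmin product and block plasmin. In monocytes that might even be right. But in endothelial cultures, a chymotrypsin-like activity that probably comes with the serum can produce most of it. The two fragments practically comigrate, and stopping one enzyme leaves the other at work. That knowledge is qualitative and from one line, so I have to test my own cells.

I will set up four conditions for 24 hours: nothing, chymostatin at 30 µM, α2-antiplasmin at 0.66 µM, and the two together. The pair is my best bet for intact protein. It goes in at the start, with the chymostatin made fresh.

I want unstripped and stripped sets, because stripping can reveal plasmin's part. That means 10 mM EGTA in Hank's without calcium or magnesium, for 20 minutes at 4°C.

I will probe eluates with a C-terminal antibody, using stripped-cell lysate as the size reference. If a fragment only sharpens or shifts, something is probably still cutting. I will also check viability and blot the medium, since plasmin inhibitors may boost release.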